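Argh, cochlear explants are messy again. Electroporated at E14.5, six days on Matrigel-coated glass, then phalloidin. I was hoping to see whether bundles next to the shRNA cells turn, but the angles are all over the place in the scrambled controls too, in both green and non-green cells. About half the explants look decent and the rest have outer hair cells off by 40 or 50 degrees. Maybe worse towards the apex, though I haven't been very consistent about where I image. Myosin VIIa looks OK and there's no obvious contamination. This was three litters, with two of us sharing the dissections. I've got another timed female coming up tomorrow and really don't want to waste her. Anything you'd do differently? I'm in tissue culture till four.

I'd use tomorrow's female. My best bet is that you're comparing regions of different maturity, since apical bundles develop later and can still be poorly aligned after six days. Uneven attachment or stretching during dissection comes next. With non-green cells and scrambled controls affected, the shRNA isn't the explanation.

After four, reimage a few good and bad controls at a fixed position, say 25% of the length from the base, and sort them by dissector and litter. If the difference vanishes, it was position. Bad bases with distorted rows suggest handling, while patches of missing cells suggest electroporation damage.

Tomorrow, stage the embryos by their limbs, hold the tissue only outside the sensory strip and keep its natural curve. Plate it sensory side up on thin Matrigel, with medium shallow enough that it can't float, and check attachment next morning. Split both constructs between both dissectors, and each leave two explants unelectroporated. If only those look good, lower the voltage next time.

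Fix half at six days and half at eight to see whether alignment catches up. Add pericentrin or Arl13b, since basal body or kinocilium position is easier to score than an immature bundle. Compare neighbours of green cells with distant cells in the same row and region. If controls remain noisy, score inner hair cells, which align earlier.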